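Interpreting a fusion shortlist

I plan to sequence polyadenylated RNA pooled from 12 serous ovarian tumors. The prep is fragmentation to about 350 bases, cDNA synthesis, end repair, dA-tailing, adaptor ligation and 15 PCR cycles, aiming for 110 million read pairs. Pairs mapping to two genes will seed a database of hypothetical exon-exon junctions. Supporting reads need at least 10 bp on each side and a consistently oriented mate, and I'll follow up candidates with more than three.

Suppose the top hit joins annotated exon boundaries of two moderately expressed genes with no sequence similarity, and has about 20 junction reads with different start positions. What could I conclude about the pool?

Let's follow one RNA molecule through the prep and ask where it could acquire a partner it never had in the tumor.

First it is captured by its tail and broken into pieces, at positions largely unrelated to its exon boundaries. During the minutes of reverse transcription, its growing cDNA could slip off and resume on another RNA. That switching favors shared sequence, which our genes lack, and has no particular reason to land on two splice sites.

Next our molecule is repaired, given an A overhang and left with ligase among countless other fragments. The overhang discourages joining to them, but some escape tailing, so chimeras do form. To fool us, though, it must end exactly at an exon boundary and meet a fragment of one particular, moderately expressed gene that also ends at a boundary. That might happen once somewhere in a large library. We need it about 20 times for the same pair. The 15 PCR cycles could copy one accident, but those copies would share a start position, and ours differ.

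Finally, our molecule is read and aligned. With a large database of hypothetical junctions, a 10-base overhang and a sequencing error could produce a stray match. But staggered reads should include many with long anchors on both sides, their mates agree, and there is no similarity between the genes to encourage systematic confusion. None of these routes comes close to explaining the hit.

So we can conclude that the fusion transcript is very likely present in the pooled RNA, contributed by at least one tumor sample. We cannot yet say how many carry it, whether it is tumor-specific, or whether it comes from rearranged DNA, read-through or trans-splicing. Junction RT-PCR and sequencing on the 12 individual RNAs, alongside normal tissue, is our next step.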